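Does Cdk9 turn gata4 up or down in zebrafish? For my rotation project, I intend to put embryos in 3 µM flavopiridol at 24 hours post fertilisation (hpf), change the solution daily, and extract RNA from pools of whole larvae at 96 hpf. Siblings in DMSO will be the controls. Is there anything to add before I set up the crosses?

Add a collection on the first day. Under this regimen, gata4 mRNA is initially reduced but later elevated. Ser2 phosphorylation of RNA polymerase II, your readout of inhibition, falls and is back to normal by 96 hpf despite the daily changes. Your design could have you calling Cdk9 a repressor on the strength of larvae whose phospho-Ser2 is no longer suppressed.

1. Split each clutch so that you can collect treated and DMSO siblings a few hours into dosing, say at 27 hpf, as well as at 96 hpf. This matters most, because even a day can be too late for some transcripts.
2. At both ages, take pools for RNA and for protein. Blot for phospho-Ser2, with total polymerase II if you can.
3. Verify that your qPCR reference is stable under treatment, since housekeeping mRNAs can drop too.
4. Express each measurement relative to DMSO larvae of that age.
5. If phospho-Ser2 is never reduced, get inhibition working before you interpret gata4.
6. If it is equally reduced at both ages and the gata4 change persists, use the 96 hpf result. You need both conditions, because in colon cancer cells treated with other CDK inhibitors, MCL1 mRNA comes back while phospho-Ser2 is still down.
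7. If phospho-Ser2 recovers, or the gata4 change weakens, flips or only shows up late, describe the endpoint as a response to prolonged exposure and leave its cause open.

When the ages disagree, the sensible first choice, though not a proven fix, is the earliest RNA with confirmed inhibition. Flavopiridol also acts on other kinases, so follow up with a Cdk9 knockdown and quantify the protein lost, since an unchanged transcript after slight depletion tells you nothing. Set up enough crosses for RNA and protein at both ages.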